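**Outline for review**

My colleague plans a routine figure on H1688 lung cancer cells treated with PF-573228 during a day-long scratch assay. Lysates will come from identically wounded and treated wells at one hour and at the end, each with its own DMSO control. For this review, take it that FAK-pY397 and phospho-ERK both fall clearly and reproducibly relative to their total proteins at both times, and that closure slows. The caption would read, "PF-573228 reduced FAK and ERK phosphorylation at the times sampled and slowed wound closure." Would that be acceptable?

**Review**

Yes, it would. A caption like this goes wrong when ERK suppression is inferred from FAK inhibition or slow closure alone. The same drug at 10 µM raises phospho-ERK in subconfluent Caco-2 cells in serum, and because results differ between labs, the direction should be checked in the cells being used.

In the case outlined, phospho-ERK is measured under the assay's conditions and falls along with pY397, both early and late. The conventional reading applies, and it agrees with the known response of H1688 cells. Prepare the figure in the normal way.

1. Choose unsaturated exposures and subtract local background from each band.
2. For every sample, divide pY397 by total FAK and phospho-ERK by total ERK. Handle the two ERK bands consistently throughout.
3. Divide each treated ratio by the DMSO ratio from the same harvest and experiment. Values below one indicate a reduction.
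4. For each wound, subtract the final open area from the initial area and divide by the initial area. Average technical replicates to obtain one value per condition in each experiment.
5. Plot the independent experiments as individual points with a mean and interval, keeping drug and vehicle paired in the analysis.
6. Show representative blots and wound images, and give the dose, serum, density, harvest times and number of repeats in the legend.

The caption is appropriately worded. It reports three measured effects, restricts the signaling claim to the sampled times, and does not assert that the drop in ERK phosphorylation caused the slowing. There would be no increase to investigate, so this statement needs no second inhibitor or knockdown. With those results, approve the figure and keep the caption as written.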